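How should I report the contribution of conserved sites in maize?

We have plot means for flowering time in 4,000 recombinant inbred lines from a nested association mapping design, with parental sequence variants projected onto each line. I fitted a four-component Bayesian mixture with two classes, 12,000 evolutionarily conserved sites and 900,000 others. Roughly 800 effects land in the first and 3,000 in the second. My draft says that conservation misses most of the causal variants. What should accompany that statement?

Calibrate the split with simulated traits on your own lines before keeping that sentence. Your lines carry long parental segments, giving each conserved site many nearly interchangeable neighbours. BayesRC-type models can assign weak effects to those neighbours even when every cause is conserved. With thousands of causal variants, anywhere from hundreds to thousands of effects may leak, and the total can still look right. Those magnitudes rest on idealised cattle simulations and cannot serve as corrections for maize.

1. Run several independent chains and tabulate mean counts for each class and component. Agreement supports convergence, but all chains can leak alike.

2. Calculate enrichment from the non-zero rates. Yours is (800/12,000)/(3,000/900,000) = 20, which is probably conservative.

3. Approximate each class's variance share by weighting its counts by the component variances, usually 0.0001, 0.001 and 0.01 of genetic variance, and dividing by the weighted total. Leakage can affect this share too.

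4. Do the decisive check. Retain all lines and both classes, and simulate phenotypes at the heritability of your plot means. Start with only conserved causes, then put, say, 10%, 25%, 50% and 75% outside. Refit replicates with identical settings and report every scenario that reproduces your table. Discount outside counts or variance only if these runs show substantial leakage.

5. Look for well-supported large outside effects in weak linkage disequilibrium with conserved sites, as these are better evidence of missed loci. Linked SNPs share support, so sum inclusion probabilities over windows, such as 50 kb, or wider if your linkage requires it.

6. Compare prediction in held-out lines against a model without classes. A truly enriched annotation may still give no gain.

If conserved-only traits reproduce your table, write that the counts establish neither an outside contribution nor complete capture. Keep "most" only if the matching scenarios all put most causes outside.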